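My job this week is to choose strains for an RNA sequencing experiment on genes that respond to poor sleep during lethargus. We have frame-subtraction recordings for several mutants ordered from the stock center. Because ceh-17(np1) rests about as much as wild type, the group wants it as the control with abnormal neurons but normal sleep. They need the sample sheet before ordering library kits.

The whole design depends on that control really sleeping normally, and its total cannot tell me so. The distributed np1 strain has a second mutation, fln-2(ot611). Outcrossed animals sleep less, so something in the stock conceals the deficit, although fln-2 itself is only a candidate. If I discard expression changes shared with this control, I could discard the very sleep responses we want.

I can check our movies today. I will pair every quiescent run longer than six seconds with the motion bout before it, then fit sleep duration against motion duration, allowing slopes to differ by genotype and accounting for repeated bouts per animal. Wild type should compensate for long activity with longer sleep. I expect weaker compensation in np1, since the stock background does not hide that defect.

Before anyone extracts RNA, I will genotype fln-2 in all our strains and crossing males, backcross np1 to verified wild type, and confirm that np1 stays while ot611 goes. Then I will film the parent stock, new line and wild type together. Those recordings will decide the sample labels.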